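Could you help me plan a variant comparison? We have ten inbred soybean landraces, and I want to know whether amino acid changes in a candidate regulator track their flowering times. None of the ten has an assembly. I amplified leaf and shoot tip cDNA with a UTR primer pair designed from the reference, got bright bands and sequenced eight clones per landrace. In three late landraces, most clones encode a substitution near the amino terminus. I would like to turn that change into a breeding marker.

Going straight to a marker could label those landraces as making only an altered protein when most of their transcripts encode the usual one. Inbred plants can carry duplicated first exons that splice onto the same downstream exons. If the 5′ UTRs differ, your primer may favor the minor transcript and still give a bright band. Establish what each landrace expresses first.

1. Search the reference for additional exon copies, extending many kilobases upstream. Copies that match there could differ in your material.

2. Most importantly, amplify all ten landraces with at least two non-overlapping forward primers in the 5′ UTR, one near the start codon and one farther upstream. Run each separately against the same 3′ UTR primer.

3. Keep leaves and shoot tips apart, and clone products of every size.

4. Begin with about twelve clones per reaction and keep separate counts. For a 95% chance of seeing a form at amplicon frequency f, you need ln(0.05)/ln(1−f) clones, which is 29 at 10%. Extra clones will not remove amplification bias.

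5. Sort clones by UTR and coding sequence together. A rare variant with its own UTR suggests another copy, so check the other primer's clones before discarding a singleton.

6. Assign a landrace one sequence only if both primers support it and no alternative recurs, splice variants aside. Otherwise, sequence its locus and upstream region, trace each transcript to a copy or allele, and carry all confirmed forms into your comparison.

If you find extra copies, score them across the landraces by copy-specific genomic PCR and confirm absences by sequencing. Use 5′ RACE from a shared exon to learn which form predominates, and complementation to test any suspected loss of function.

How often primers mislead in this way is unknown, and two that agree can still miss a divergent copy. Design the marker once you know where the substitution sits in the genome.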